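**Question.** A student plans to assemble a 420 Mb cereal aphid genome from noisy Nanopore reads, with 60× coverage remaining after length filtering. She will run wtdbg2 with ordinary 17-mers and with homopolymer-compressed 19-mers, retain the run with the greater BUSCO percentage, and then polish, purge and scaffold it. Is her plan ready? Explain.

**Model answer.** Length filtering might be feared to starve the assembler, but 60× is ample.

The weak point is judging alternative methods by a count. Counts conceal membership, so procedures that fail on different items can look interchangeable even when each could repair the other.

Here the two seed types can recover different genes and leave different breaks, probably through detecting different read overlaps. Her chosen draft may thus be less complete and more fragmented than her data allow.

Before rejecting either run, she should compare their complete BUSCO identifiers and align their contigs. If the weaker supplies extra genes or spans gaps, a merge can be better than both in both respects. She should then run quickmerge, taking the more complete assembly as query, with `-ml 10000` and `-l` near the other's N50. She should retain the product only if, at an equal polishing stage, completeness and contiguity improve without appreciable added duplication or an implausible size.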